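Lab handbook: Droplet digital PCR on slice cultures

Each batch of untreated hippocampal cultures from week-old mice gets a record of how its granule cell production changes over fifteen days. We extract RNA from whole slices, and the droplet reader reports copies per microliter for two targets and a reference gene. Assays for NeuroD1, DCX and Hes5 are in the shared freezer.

1. Run DCX and Hes5, because they follow the decline in neurogenesis. Skip NeuroD1, whose bulk mRNA can barely move while production falls about 90%. More precise counting cannot fix that.

2. Collect freshly cut slices, then sample on days 1, 3, 7 and 15, because much of the decline comes early.

3. Divide target copies by reference copies to correct for input, and express this relative to day 0. Expect about half by day 3 and 20–30% later.

4. Confirm with BrdU/Prox1 counts in sister slices, because these provisional figures understate the loss.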